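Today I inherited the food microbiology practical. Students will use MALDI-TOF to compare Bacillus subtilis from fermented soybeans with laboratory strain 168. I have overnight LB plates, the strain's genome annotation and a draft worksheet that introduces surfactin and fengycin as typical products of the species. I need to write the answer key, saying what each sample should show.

A key written straight from the annotation would promise lipopeptides in 168 and penalise students who correctly found none. That strain has the clusters, but its activating enzyme, Sfp, is defective. Some Bacillus type strains also lack their signature lipopeptide, though I cannot assume the same cause.

So I need a verified producer on every target plate, and I must measure each soybean isolate before writing its answer. I will try LB, tryptic soy and glucose–glutamate media over 8–72 hours, washing cells in 50% acetonitrile plus 0.1% trifluoroacetic acid and keeping the supernatants too.

Both fractions belong in the practical. Fengycins, around m/z 1450–1550, are often stronger in the liquid, where bacillibactin commonly appears at 883.4. If we ever add B. pumilus, its pumilacidins would be mainly in the wash.

I will check my labels with blanks, adducts and fragmentation, leaving the rest unassigned. Where a strain stays negative throughout, with a good producer signal and the right protein fingerprint, "not detected under our conditions" earns full marks.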